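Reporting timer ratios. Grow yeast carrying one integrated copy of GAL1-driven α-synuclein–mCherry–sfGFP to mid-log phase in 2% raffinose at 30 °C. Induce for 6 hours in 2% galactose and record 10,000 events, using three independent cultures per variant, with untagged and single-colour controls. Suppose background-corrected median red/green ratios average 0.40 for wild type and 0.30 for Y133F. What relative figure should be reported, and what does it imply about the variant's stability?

Let's put the rates side by side. Superfolder GFP matures in minutes, while mCherry takes roughly 40 minutes to half-mature, a rate of about 1 per hour. Growth in galactose dilutes protein at roughly 0.3 per hour. A lower red/green ratio means a younger pool, so we need to ask what could make it younger besides degradation.

First, is six hours long enough? The pool approaches steady state at the combined rate of dilution and degradation, so even a completely stable protein gets more than 80% of the way there. We estimate its red-mature fraction at roughly 0.72, against 0.77 at steady state. That difference is small, and both variants share the same promoter and induction time.

Could wild type simply grow more slowly and retain older protein? Even complete arrest would raise its mature fraction only to roughly 0.83 at six hours. That would put a normally growing variant about 13% lower, only half the observed gap. One integrated copy is usually well tolerated, so any real growth effect should be much smaller. By comparison, extra degradation of roughly 0.5 per hour would account for the whole gap, and that is a plausible rate.

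We should report 0.30/0.40 = 0.75, meaning that the Y133F ratio is 75% of wild type, or 25% lower. This indicates a younger pool, most likely because the Y133F fusion turns over faster and is less stable. It does not mean a 25% shorter half-life, because the ratio depends nonlinearly on degradation, maturation and dilution.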